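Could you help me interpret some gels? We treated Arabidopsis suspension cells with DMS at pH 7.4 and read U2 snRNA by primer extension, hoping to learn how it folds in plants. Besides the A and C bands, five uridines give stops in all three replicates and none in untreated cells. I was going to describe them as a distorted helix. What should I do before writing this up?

Keep those five bands in your figure, but hold off on the helix. They may be pseudouridines, which sequence as U yet seem more reactive toward DMS. Evidence is limited and labs disagree, so test your sites.

Treat denatured RNA that never saw DMS with the carbodiimide CMCT, precipitate it, and incubate at pH 10.4 for four hours at 37 °C. Adducts persist on pseudouridine but leave ordinary U and G. Repeat the primer extension beside a no-CMCT control. Matching CMCT-dependent stops indicate probable pseudouridines, while uridines positive only with DMS remain candidates for unusual structure.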